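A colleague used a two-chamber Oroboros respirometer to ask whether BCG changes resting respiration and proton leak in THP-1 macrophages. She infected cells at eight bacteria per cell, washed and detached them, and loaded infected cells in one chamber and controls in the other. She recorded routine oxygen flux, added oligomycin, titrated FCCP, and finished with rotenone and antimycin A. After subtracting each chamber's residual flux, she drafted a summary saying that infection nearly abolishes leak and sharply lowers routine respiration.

The summary is premature, because both results depend on a residual flux recorded after FCCP. Heavily infected macrophages can respond to FCCP and the subsequent inhibitors by consuming more oxygen outside their mitochondria. This is a response of the cells, so a stirred chamber offers no protection from it. Subtracting the raised flux makes the earlier states look too small, and leak, being the smaller quantity, vanishes first.

She should proceed as follows.

1. Reopen the traces without residual correction. A final flux above the routine flux would give negative respiration and rule out the subtraction. Her small positive values do not exclude a lesser bias.
2. Split a fresh infected suspension equally between the chambers. Record routine flux and add oligomycin to both, confirming that they agree so far.
3. Titrate FCCP into one chamber while adding equal volumes of solvent to the other with a clean syringe. Then give both rotenone and antimycin A at the same time.
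4. Do the same with uninfected cells, which need their own residual value. Replicate both conditions, alternating chambers and washing thoroughly to prevent carryover.
5. Express flux per million cells. For each condition, average the lowest stable final fluxes from the solvent chambers.
6. Subtract that average from the last routine flux to get basal respiration, and from the lowest oligomycin flux to get leak. Check that leak is neither negative nor greater than basal respiration.

Her existing ATP-linked values, routine minus oligomycin flux, remain usable because the residual cancels. For maximal respiration, she should try both residuals and state whether the interpretation changes, since the background during uncoupling is unknown.

The evidence for this artifact is modest, and its attribution to NADPH oxidase is untested. The paired chambers provide a direct check. Matching final fluxes would support her original analysis, whereas a higher one after FCCP would mean that it understated respiration in the infected cells.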